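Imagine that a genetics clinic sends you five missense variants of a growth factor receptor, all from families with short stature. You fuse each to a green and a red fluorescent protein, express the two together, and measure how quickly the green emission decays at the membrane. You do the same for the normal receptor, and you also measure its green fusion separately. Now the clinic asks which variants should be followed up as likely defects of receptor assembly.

Before you answer, ask what each lifetime is being compared with. Transfer efficiency is one minus a ratio: the donor's lifetime with acceptor, divided by its lifetime without. If you put the normal receptor in every denominator, you are assuming that no patient's mutation affects the green tag. That sounds safe when the tag dangles far away on a linker. Yet its lifetime can change by as much as the quenching you hope to see, while the receptor travels and signals as usual.

Try some imaginary numbers. A variant starts at 2.6 nanoseconds and is quenched to 2.3, which is about 12% transfer. If the normal receptor starts at 2.3, your borrowed denominator gives zero, and the clinic chases an assembly defect that does not exist. A shortened baseline could instead hide a true defect.

We do not know why these shifts arise or how often. So go back and prepare two dishes per variant, green alone and green plus red. Image them in the same session with the same settings, and form the ratio from their amplitude-weighted lifetimes. Compare at similar expression against a crowding control, and confirm any loss biochemically. Then write to the clinic.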